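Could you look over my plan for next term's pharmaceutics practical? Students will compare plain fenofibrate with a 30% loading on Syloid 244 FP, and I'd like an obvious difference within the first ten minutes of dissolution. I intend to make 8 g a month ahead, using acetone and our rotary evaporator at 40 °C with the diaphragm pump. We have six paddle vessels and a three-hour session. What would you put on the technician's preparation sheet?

I would change the evaporation first. Removing solvent at 40 °C with the pump running gives a markedly slower powder than boiling it off at atmospheric pressure. Expect to give up roughly 25 percentage points of release, which would blunt your demonstration.

Switch to ethyl acetate as well. Boiling acetone gives equally good fresh powder, but its release declines in storage, and yours has to wait a month.

The sheet should tell the technician to dissolve 2.4 g fenofibrate in 100 mL ethyl acetate and add 5.6 g Syloid. Evaporate at 77 °C and 50 rpm with the vent open, allowing up to 30 minutes. Print in bold that the pump stays off until no liquid can be seen. Finish with 30 minutes below 10 mbar, and store in closed vials.

For the class, use 900 mL of 0.1 M HCl containing 0.01 M sodium dodecyl sulfate and 0.034 M NaCl at 37.5 °C. Give each vessel 500 mg loaded powder or 150 mg plain drug. Have students sample from 5 to 120 minutes, expecting the loaded powder to pass 80% by ten minutes.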